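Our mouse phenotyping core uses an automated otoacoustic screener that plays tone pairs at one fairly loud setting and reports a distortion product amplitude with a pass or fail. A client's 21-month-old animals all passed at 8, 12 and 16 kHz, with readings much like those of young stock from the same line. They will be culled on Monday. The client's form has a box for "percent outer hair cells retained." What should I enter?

Save the cochleae on Monday and count the cells, because nothing the screener reports can fill that box. Aged mice can give nearly youthful readings with only about a quarter to a half of their outer hair cells left at the place supposedly being tested. Your low and middle frequencies are especially vulnerable, as lines that keep their hearing can lose cells at the apex first.

Before the cull, record at quieter settings if the device permits. That may uncover deficits that loud tones miss, possibly because loud tones draw on healthier cells toward the base. You will need the tissue whatever it shows.

Fix the screened ears, keeping track of animal and side. Ask for young and middle-aged mice of that line too. Another strain will not do as a reference, since it may begin life with a different cell density.

Dissect whole mounts and label them with phalloidin and a marker such as myosin VI. Take images from the apical tip through to the base, recording how far along each lies and including the three screened places. Do not settle for a good-looking basal piece. In each image, count outer and inner hair cells separately over 100 micrometers, and take more images if the gaps are clustered.

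The number for the form is 100 × old density / mean young density at the same location. Give it by region, alongside the old-minus-young amplitude difference. If a passing frequency has few cells, confirm your place assignment and look on either side, then report the verified count. Scanning electron microscopy is an option if the client wants to see the survivors' stereocilia.

These particular mice may prove to be fine. Hidden loss of that size is not well documented across lines, and a failed screen would not have proved cell death either. If the client declines histology, enter: "Not measured. Emissions were maintained at the screening level, which does not exclude substantial loss."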